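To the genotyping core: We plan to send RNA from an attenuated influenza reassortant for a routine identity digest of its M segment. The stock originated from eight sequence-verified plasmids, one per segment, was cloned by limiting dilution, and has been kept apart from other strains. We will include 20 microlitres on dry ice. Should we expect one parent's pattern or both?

Reply: A few cut sites can make a diluted culture look more uniform than it is, since a second founder may leave only a faint band. Reassortants from mixed infections can thus carry both parental versions of a segment despite a clean digest, probably because several particles started the culture.

For that to happen, two versions must have been available. Your plasmids supplied only one M segment, so however many particles founded the stock, none could bring the other parent's.

Expect the single pattern predicted from your M plasmid. Send the RNA as planned, and we will run the standard digest with our usual uncut control.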